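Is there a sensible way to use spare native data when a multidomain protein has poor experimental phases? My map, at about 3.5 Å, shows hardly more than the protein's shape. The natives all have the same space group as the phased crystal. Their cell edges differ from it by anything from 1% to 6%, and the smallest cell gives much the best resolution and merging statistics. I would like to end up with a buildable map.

Crystals can share phase information through averaging only where their molecular density matches. Shrinkage near 6% can accompany domain movements that defeat a single operator, so your best native is a risky start. Begin with one whose cell differs by 1–2%, even with worse resolution and Rmerge. Mask tentative helices and average, refining from a near-identity operator. Then search the smallest cell by molecular replacement, using each domain's improved density separately. These percentages are rough and thinly supported, so judge by whether new secondary structure appears. Rigid proteins can tolerate larger differences.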